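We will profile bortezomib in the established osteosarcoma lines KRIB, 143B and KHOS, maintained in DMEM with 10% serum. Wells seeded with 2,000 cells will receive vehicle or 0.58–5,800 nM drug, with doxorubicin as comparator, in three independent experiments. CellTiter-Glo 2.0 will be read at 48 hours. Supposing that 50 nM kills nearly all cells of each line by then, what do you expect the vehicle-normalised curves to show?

Your readout relies on ATP tracking the number of living cells, on those cells lysing readily, and on dead cells losing their ATP. CellTiter-Glo was designed for ordinary mammalian cultures, and these sparse monolayers in serum-containing DMEM fit that description. Bortezomib could alter ATP per cell or stabilise a luciferase expressed inside cells, but here the enzyme is supplied with the reagent at lysis. To hide near-total killing, the few survivors would need many times their normal ATP, which is implausible. Starting from 2,000 cells, the vehicle wells should also give ample signal at 48 hours.

Long-term culture could have made these lines more sensitive than cells taken directly from tumours. That difference might be substantial, but it concerns extrapolation to patients and cannot change curves for lines that you have stipulated are killed. Similarly, KRIB, 143B and KHOS all derive from the HOS line, so agreement among them represents one tumour background. That limits generality without distorting the measurement.

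I expect all three bortezomib curves to fall, probably steeply, to near background by about 50 nM and to stay there through 5,800 nM. A floor of a few per cent of vehicle or less is a reasonable rough expectation. The half-maximal concentrations should lie below 50 nM, plausibly from a few nanomolar to the low tens, with the 0.58 nM wells probably close to vehicle. Intermediate points will reflect both slowed proliferation and death, and your supposition does not fix the exact midpoints or the ranking of the lines. Doxorubicin should also give a dose-dependent decline, probably at higher concentrations, although its potency will have to come from your data.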